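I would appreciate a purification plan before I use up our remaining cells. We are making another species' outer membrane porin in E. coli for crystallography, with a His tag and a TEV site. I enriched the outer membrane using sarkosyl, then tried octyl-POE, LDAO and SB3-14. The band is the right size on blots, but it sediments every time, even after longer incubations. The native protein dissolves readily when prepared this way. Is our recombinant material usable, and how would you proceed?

Blots like yours are the product of two successive treatments. Sarkosyl dissolves the inner membrane, and the second detergent acts on whatever remains. A pellet band can thus reflect either the protein's original condition or what the first treatment did. In E. coli, sarkosyl can prevent extraction by a detergent that would otherwise work, even though the native preparation behaves well. Your material may be properly folded.

The most useful change is to try membranes that have never touched sarkosyl. Extract small treated and untreated portions with 5% Elugent or 1% SB3-14, and load the same proportion of every pellet and supernatant on a blot, remembering the sarkosyl wash. This advice rests on sparse, qualitative evidence, and many porins fractionate well, so keep the pretreatment if it recovers yours. Set up a small TEV digest in each detergent as well, because SB3-14 can abolish cleavage.

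If the pilot favours untreated membranes in Elugent, start with these conditions.

1. Homogenise total membranes in 5% (v/v) Elugent, 20 mM Tris-HCl pH 8.0 and 150 mM NaCl, adding EDTA-free protease inhibitors. Leave them rotating at 4 °C overnight.
2. Clear the extract for one hour at 100,000 × g.
3. Add three volumes of detergent-free buffer to the supernatant, giving 1.25% Elugent, and cycle it through nickel resin overnight at 4 °C.
4. Rinse with 30 mM imidazole in buffer containing 0.25% Elugent, then increase to 250 mM imidazole for elution.
5. Digest with His-tagged TEV at room temperature overnight, dialysing down to 10 mM imidazole. Reapply to nickel and save the unbound protein.
6. Use gel filtration to replace the Elugent mixture with a defined detergent, such as 0.45% (w/v) C8E4.

Chromatography takes over the job of removing inner membrane proteins. Settle the folding question on the purified sample by looking for the expected oligomer on gel filtration and a mobility difference between unheated and boiled gel samples.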